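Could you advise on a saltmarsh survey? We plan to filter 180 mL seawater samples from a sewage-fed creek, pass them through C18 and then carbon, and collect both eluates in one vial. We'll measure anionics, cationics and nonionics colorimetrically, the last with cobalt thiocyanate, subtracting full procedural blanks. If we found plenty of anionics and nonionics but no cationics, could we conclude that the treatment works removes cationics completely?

Detergent residue on glassware is the usual fear, but your procedural blanks account for that.

I'd look instead at the shared vial, which gains signal only by admitting everything else in both fractions. When something admitted hampers detection, more sample can mean less response. Sequencers meet this when extra DNA extract gives a worse Nanopore library, reportedly because its buffer inhibits the reaction.

For you, the unwelcome addition is the anionics from the C18. They mask cationics, so your imagined result could arise with cationics present, and you'd credit the works undeservedly. If comparable in concentration to the nonionics, those cationics could also inflate the nonionic figure, which is a quirk of that assay.

Give each cartridge its own vial, to retain their partial separation of the classes. Elute with 8 mL of acetonitrile, dry, and redissolve in a measured 4 mL of water. Run all three assays on each extract, checking for leftover masking with a cationic spike. Then add the two amounts for each class and divide by 180 mL.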